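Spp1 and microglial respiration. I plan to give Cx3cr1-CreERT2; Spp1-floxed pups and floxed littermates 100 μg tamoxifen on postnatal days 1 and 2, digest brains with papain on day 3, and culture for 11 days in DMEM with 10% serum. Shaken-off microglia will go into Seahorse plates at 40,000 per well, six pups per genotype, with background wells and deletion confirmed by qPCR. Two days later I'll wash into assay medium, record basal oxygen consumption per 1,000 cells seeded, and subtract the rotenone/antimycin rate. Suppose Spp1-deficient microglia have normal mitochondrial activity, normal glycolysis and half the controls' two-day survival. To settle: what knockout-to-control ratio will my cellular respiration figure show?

The obvious expectation is a ratio of 1.0. Both genotypes are seeded equally, their mitochondria work normally, and subtracting the rotenone/antimycin rate leaves only mitochondrial oxygen consumption.

However, the denominator is the number of cells seeded two days earlier, while the signal comes from cells still alive and attached at the assay. Could the survival difference matter enough to show? It carries through in full, because dead cells contribute essentially no respiration and many will leave with the wash. If, for illustration, 80% of controls survive, their wells hold 32,000 living cells against 16,000 in knockout wells. At the same rate per living cell, the knockout wells consume half as much oxygen, yet both readings are divided by 40,000.

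Background wells and the inhibitor subtraction cannot correct for missing cells. Deletion qPCR says nothing about their number, and six pups per genotype will only make the difference more convincing.

The figure will therefore show a knockout-to-control ratio of about 0.5, assuming little proliferation over the two days. That would look like a respiratory defect while being entirely a survival effect. Count viable, attached cells in each well after the wash, use matched wells for a live/dead stain if needed, and normalise to that count. Report survival separately. Respiration per living cell should then give a ratio of about 1.0.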